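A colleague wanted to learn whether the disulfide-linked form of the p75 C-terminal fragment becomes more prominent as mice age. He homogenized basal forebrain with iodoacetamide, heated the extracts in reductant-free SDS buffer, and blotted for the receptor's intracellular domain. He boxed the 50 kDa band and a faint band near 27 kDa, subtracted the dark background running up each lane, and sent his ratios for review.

These ratios should be remeasured. The dark background may be the fragment itself, which can smear without reductant, probably as aggregates, leaving monomer undercounted. Rerun all ages in sample buffer containing 1% β-mercaptoethanol, with matched heating and waiting times. At one fifth of the normal strength, it should remove the haze yet preserve the dimer's transmembrane cysteine link. The recipe has only one laboratory's experience behind it, so verify it on a brain extract at 0%, 1% and 5%, skipping lanes between doses. Accept it if monomer strengthens and dimer persists.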